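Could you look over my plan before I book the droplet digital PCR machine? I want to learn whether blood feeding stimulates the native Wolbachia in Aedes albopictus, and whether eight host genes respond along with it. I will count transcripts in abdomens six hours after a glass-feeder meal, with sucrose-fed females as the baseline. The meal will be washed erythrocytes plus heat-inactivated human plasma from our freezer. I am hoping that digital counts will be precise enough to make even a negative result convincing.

Precise counts will not rescue a negative result from that meal. In your species, unheated plasma raises abdominal Wolbachia transcripts above the sugar baseline at six hours, whereas heated plasma does not. Hundreds of host genes differ between the meals as well, so your eight could be affected. Heating is responsible. My own suspicion is that the loss of complement matters, though altered intake or digestion could also account for it.

Here is what I would do.

First, obtain plasma that has not been inactivated and divide it in two. Put one portion at 56°C for 30 minutes and leave the other alone. Do not pair your freezer stock with a new untreated lot, as you would then be comparing lots as well as heating.

Next, wash one preparation of erythrocytes and add 500 μL to 500 μL of each plasma portion. Allocate a single cohort among the two meals and sucrose, and feed them in the same session.

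At six hours, collect about four pools of five abdomens from each group, using engorged females for the meals. Make cDNA and count groEL, your eight targets and a host reference such as RP49. Express each target relative to the reference. These counts describe RNA, so run DNA qPCR too if "stimulates" is meant to include an increase in bacterial numbers.

Then compare the heated and unheated meals directly, with a confidence interval for each target, as well as comparing each with sucrose. Most host genes that respond to the unheated meal will go in the same direction with the heated one, but each meal has responses that you would miss with the other.

For any host target whose interval excludes a difference that matters, later work can use the heated meal and say so. For your Wolbachia question, book enough wells for three groups and present the two meals separately.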